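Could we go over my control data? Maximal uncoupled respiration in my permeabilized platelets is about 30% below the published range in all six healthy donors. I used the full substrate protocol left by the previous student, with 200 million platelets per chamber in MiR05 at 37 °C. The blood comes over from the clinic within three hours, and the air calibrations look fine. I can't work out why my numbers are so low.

A similar shortfall in six healthy donors points to something systematic, and I'd start with the inherited protocol. First check that the published range used comparable substrates, medium and background correction, since laboratories can differ by 30% with nothing wrong. Then consider these, in order:

- One of the additions may be inhibitory. Full protocols often include 0.5 mM octanoylcarnitine, which can lower uncoupled NADH-linked flux in platelets, though it may not explain the whole gap. If yours has any acylcarnitine, omit it from one chamber. If flux recovers, measure maximal capacity without it. Assess fat oxidation in parallel with ADP and 0.1 mM malate, titrating from about 25 µM octanoylcarnitine or 5 µM palmitoylcarnitine.
- Digitonin or uncoupler may be off its optimum. Find the lowest digitonin dose giving maximal flux with succinate, rotenone and ADP. A cytochrome c response above about 15% suggests too much. Add uncoupler in 0.25 to 0.5 µM steps, since the peak is easy to overshoot, and retitrate after any later substrates.
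- The chamber may hold fewer platelets than you think. Count a sample from it before digitonin, and check that the software has 100 million per mL for a 2 mL chamber. If you see clumps, add 1 µM prostaglandin E1 during isolation and resuspend more gently.
- Rotenone carryover or old pyruvate may be limiting complex I. Suspect this if the succinate rate after rotenone matches the literature while NADH-linked rates are low. Extend the ethanol washes and make pyruvate fresh.

Your existing traces are the quickest way to narrow this down. If routine respiration before digitonin is also 30% low, look at counting and handling. If it is normal, look for an addition after which flux falls, particularly octanoylcarnitine given after uncoupler. Three hours in transit is usually fine, provided the blood isn't chilled.

With the next donor, run the full protocol beside a minimal one containing only digitonin, pyruvate, malate, ADP, glutamate, succinate, cytochrome c and uncoupler. Then uncouple some intact platelets, whose maximum should not clearly exceed the permeabilized one. If these checks and the count hold up, use your own controls as the reference range.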